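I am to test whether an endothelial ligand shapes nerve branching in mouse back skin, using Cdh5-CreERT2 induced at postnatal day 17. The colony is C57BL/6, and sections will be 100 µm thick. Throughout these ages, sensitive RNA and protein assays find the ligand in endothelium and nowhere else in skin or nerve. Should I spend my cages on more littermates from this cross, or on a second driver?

I would be letting one promoter tell me which cell is responsible. That goes wrong when an overlooked population shares the promoter and also loses something it uses. In skin, this driver does recombine perineurial cells, which sheathe nerve bundles, and receptor loss there can change branching. Ordinarily I would need a separating driver before crediting vessels.

But the sheath doesn't make my ligand, and neither do Schwann or mural cells. Cutting out a silent gene costs them no protein, so the only local supply I remove is endothelial.

I'll put the cages into littermates, induce as planned, and compare branching between mutants and controls.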